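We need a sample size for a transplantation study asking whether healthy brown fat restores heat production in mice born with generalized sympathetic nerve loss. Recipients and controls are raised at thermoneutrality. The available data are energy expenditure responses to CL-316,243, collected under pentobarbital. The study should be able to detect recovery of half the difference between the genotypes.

The target difference will be re-estimated in conscious animals. Anesthesia may account for most of the current gap, probably through inadequate cardiopulmonary support, which grafts would not repair. At 33 °C, mice will receive 90 minutes of acclimation, saline to assess handling, a standard recovery interval, and subcutaneous CL-316,243 (1 mg/kg). Power calculations will use half the mass-adjusted, sex-specific difference in sustained expenditure above settled baseline. Because this bias is not widely established, we will also measure respiration in isolated brown fat, and proceed to surgery only if tissue testing supports a defect.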